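To study learning by observation, researchers let mice watch others receive a tone and a shock, then train the watchers. Housing watchers alone beforehand sounds likely to sharpen their interest. In a common strain it weakens their later fear learning, for unknown reasons. A sensible-looking preparation can thus depress performance in a flawless test.

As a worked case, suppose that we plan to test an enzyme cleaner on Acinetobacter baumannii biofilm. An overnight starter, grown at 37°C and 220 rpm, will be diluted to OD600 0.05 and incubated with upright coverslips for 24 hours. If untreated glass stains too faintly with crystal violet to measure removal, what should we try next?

The subjects again undergo a routine preparation that is easy to regard as outside the experiment, although living things remain marked by it afterwards. Vigorous shaking, like solitary housing, is meant to help. If it instead lowers attachment, we could discard a good strain or waste days on longer incubations.

For this species, the direction is known. Unshaken starters give much more biofilm on glass than shaken ones at the same OD, probably because quorum signals accumulate. Change the starter first, growing it still in low-salt LB for about 24 hours at 37°C before diluting to 0.05. Compare three such cultures with three shaken ones of equal age, which should show whether the gain leaves enough room to measure removal.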